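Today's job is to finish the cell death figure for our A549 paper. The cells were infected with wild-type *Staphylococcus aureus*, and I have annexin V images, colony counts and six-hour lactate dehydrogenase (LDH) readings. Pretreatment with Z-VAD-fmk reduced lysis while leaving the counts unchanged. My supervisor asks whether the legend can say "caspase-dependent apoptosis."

I cannot claim that yet. The bacterium's own staphopain A promotes annexin-positive death, and Z-VAD-fmk inhibits it, at least in purified form. Early counts stay normal without this protease, so ours exclude nothing here.

I will measure protection, 1 − (drug LDH / vehicle LDH) after subtracting uninfected values, with wild-type, protease-deficient and complemented strains, waiting for measurable mutant lysis. Retained protection means another target, while lost protection leaves direct inhibition and downstream caspases both possible. I therefore need caspase knockouts too. For now, my legend will name both possible targets.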